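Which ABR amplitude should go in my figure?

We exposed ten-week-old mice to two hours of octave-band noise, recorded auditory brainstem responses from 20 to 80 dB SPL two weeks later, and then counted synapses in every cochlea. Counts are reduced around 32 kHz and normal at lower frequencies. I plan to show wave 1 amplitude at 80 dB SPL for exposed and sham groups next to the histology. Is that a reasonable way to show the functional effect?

Keep 80 dB SPL and compare the groups at each frequency, treating the mouse as your experimental unit. That level becomes a handicap when you predict broad synapse loss in old mice, or in mice aged long after exposure, where wave 1 at 60 dB SPL does better. Your animals have a focal lesion only two weeks old, and dropping the level brings no such benefit there. Plot the amplitudes with confidence intervals, report thresholds alongside them, and let your histology say how many synapses were lost.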